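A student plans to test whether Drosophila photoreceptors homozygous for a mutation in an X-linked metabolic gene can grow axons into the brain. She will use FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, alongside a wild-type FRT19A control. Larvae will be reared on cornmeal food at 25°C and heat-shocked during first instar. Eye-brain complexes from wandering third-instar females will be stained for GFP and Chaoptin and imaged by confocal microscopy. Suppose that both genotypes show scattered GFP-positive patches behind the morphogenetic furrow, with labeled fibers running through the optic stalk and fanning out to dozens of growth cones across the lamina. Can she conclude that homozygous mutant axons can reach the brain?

In this system, membrane GFP marks cells in which GMR-Gal4 is active and Gal80 is absent. In a female carrying the mutant FRT19A chromosome opposite the Tub-Gal80 FRT19A chromosome, mitotic recombination produces a daughter that loses Gal80 and becomes homozygous for the mutant arm. The inference depends on whether anything other than axons from such cells could give the observed pattern.

One possibility is labeling of heterozygous cells through failed repression. Absent or inadequate Gal80 would give broad expression behind the furrow, however, whereas scattered patches are what clones induced in first instar should produce. Wild-type twin spots carry two copies of Gal80 and stay dark. Gal80 perdurance could hide some mutant cells but could not label the wrong ones, and spontaneous loss of the repressor is too rare to explain routine patches.

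A second possibility is that the signal in the lamina belongs to other cells. Chaoptin stains photoreceptors of every genotype, so it could not establish the result alone. The GFP-positive fibers, though, run from the eye disc through the optic stalk and end in dozens of growth cones. Neither resident brain cells nor glia explain that anatomy, and Bolwig's nerve runs as a compact bundle to the larval optic neuropil without fanning across the lamina.

Finally, mutant cells might retain wild-type protein from their heterozygous precursor, receive metabolites from neighbors, or follow wild-type axons. These are possible explanations of how the axons arrive, and they would matter to a claim that the gene is dispensable for growth. They do not alter the genotype of the cells or the position of their terminals. Likewise, some mutant axons could stall or mistarget without contradicting the observation that others arrive.

The lamina is part of the optic lobe, and there is little risk that the labeled fibers have been misidentified. She can proceed as planned and, given this result, conclude that homozygous mutant photoreceptor axons can reach the brain.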